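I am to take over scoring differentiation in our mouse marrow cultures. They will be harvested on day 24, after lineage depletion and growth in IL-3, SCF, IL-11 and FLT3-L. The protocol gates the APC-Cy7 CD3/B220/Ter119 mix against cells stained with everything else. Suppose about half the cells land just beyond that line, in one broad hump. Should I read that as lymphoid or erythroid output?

I can't conclude that yet. A culture this old can be mostly mast cells, which can bind antibodies nonspecifically and make just such a hump. My fluorescence-minus-one tube lacks the mix, so it cannot expose that binding. I need another identically treated tube with the complete panel, substituting controls matched in isotype, fluorochrome and concentration for the mix. If it stains above the minus-one tube, I'll move the gate past its dim population, check that fresh marrow positives still clear it, and score only cells beyond that boundary as positive.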